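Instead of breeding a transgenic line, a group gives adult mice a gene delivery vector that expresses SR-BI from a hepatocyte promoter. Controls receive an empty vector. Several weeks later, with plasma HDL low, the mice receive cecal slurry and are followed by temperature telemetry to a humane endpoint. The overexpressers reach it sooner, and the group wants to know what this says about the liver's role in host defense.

Trace the path from vector to endpoint. Hepatic SR-BI removes cholesterol from HDL, which also supplies the mouse adrenal cortex. A vector expressed in the liver can therefore drain the adrenals before infection, leaving too little precursor for a full corticosterone response. Earlier collapse could reflect hormone shortage, altered defense or both, and the empty vector cannot separate them.

To separate them, supply the hormone. Divide each vector group between vehicle and a glucocorticoid plus a mineralocorticoid, starting at sepsis induction. For each group, calculate:

Rescue = fraction surviving on steroids − fraction surviving on vehicle.

The subtraction must stay within a group, because steroids can harm controls and bring the curves together without helping any overexpresser.

Steroids also dampen inflammation directly, so positive rescue needs corroboration. Compare cortical Oil Red O staining at rest and at 24 hours, along with corticosterone during sepsis. Deficits in both, together with rescue, support an adrenal contribution. No rescue points elsewhere. The evidence in overexpressers is thin and comes from transgenic males, so these measurements must establish whether your vector behaves likewise.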